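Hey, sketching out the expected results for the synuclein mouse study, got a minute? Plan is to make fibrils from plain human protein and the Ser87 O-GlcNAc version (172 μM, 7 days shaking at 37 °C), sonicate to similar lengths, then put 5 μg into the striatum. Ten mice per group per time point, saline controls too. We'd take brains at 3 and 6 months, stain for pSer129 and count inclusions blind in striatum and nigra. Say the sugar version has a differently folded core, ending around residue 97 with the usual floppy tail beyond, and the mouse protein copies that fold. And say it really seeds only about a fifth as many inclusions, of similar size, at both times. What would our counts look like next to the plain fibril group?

The stain reports mouse protein recruited into inclusions, so the question is whether both folds give comparable signal per inclusion. At 172 μM, synuclein is about 2.5 mg/mL, making 5 μg roughly 2 μL, or 350 pmol of subunits, in either group. The sugar adds only about 1.4% to the mass. Similar fibril lengths therefore give broadly similar particle doses, and the injected material should be largely cleared well before three months.

A different fold could mislead if it hid Ser129 from kinases or the antibody. Here, however, the core ends around residue 97, leaving 32 residues, or roughly 11 nm of fully extended flexible chain, before the phosphorylation site. Both folds should present it well. Phosphorylation develops over hours to days, compared with about 90 and 180 days before collection, so even a severalfold slower rate should barely affect whether an established inclusion is counted. Similar inclusion sizes also mean similar chances of being seen in a section.

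The other concern is a ceiling or loss in the plain fibril group. Mouse synuclein is continually replenished, and this dose normally leaves many neurons without inclusions, so general saturation is unlikely. Inclusion-bearing nigral neurons can die by six months, however. As a rough illustration, losing a third of them only in the plain group would shift the ratio from 0.20 to 0.30. That would narrow the gap without removing it, and a tyrosine hydroxylase neuron count would help interpret it.

The sugar group should show about a fifth of the plain group's pSer129 inclusion count in striatum and nigra at both times, or roughly 20 for every 100, with saline controls near zero. Absolute counts may change between three and six months, but the stain should faithfully report the weaker seeding.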